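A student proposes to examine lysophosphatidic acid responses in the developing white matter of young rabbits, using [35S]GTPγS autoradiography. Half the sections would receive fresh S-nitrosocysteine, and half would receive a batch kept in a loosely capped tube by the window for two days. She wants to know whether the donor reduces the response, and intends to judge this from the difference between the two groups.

**If both groups gave weak responses, would that mean the donor did nothing?**

No, because both solutions could be inhibitory. In rat brain sections, fresh S-nitrosocysteine reduces lysophosphatidic acid responses, and stock aged two days in light and air almost abolishes receptor-stimulated binding. I would bet on similar trouble in rabbit tissue, which makes it worth checking.

**How should she check the window batch?**

She should measure basal and agonist-stimulated binding on adjacent sections given buffer, fresh donor, aged donor or equally aged vehicle lacking thiol. Inhibition by aged donor rules it out as a control. My suspicions would fall on breakdown products or an altered synthesis mixture, and inhibition by the vehicle would point toward the mixture.

**What would make a fresh-donor effect convincing?**

It should reverse with 1 mM dithiothreitol during labeling and recur with other fresh S-nitrosothiols, while nitroprusside and 8-bromo-cGMP fail to mimic it. My money would then be on S-nitrosylation, ahead of S-thiolation. She should build her conclusion on those tests and use buffer as her baseline.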